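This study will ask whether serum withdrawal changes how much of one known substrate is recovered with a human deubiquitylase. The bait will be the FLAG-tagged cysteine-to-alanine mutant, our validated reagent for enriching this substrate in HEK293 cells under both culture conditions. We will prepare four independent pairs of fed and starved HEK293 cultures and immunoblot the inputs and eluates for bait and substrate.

**Choice of bait.** Relying on an inactive mutant is risky in a search for new substrates, because it can lose partners that the normal enzyme binds. Overexpressed UCHL3 behaves this way in U2OS cells, where wild type recovers the in vitro substrate Ku80 and C95A does not. Our study follows a single substrate that this mutant is already known to enrich in the same cells and conditions. The usual trapping design is therefore sound.

**Procedure.**

1. For each replicate, transfect cells with the mutant or the FLAG vector, then divide them between complete and serum-free medium.

2. Harvest the paired cultures together. Apply equal amounts of lysate protein to equal volumes of anti-FLAG beads, and wash all samples identically.

3. Run each replicate's inputs and eluates on one gel. Probe for substrate and FLAG, include a loading control for the inputs, and keep signals within the linear range.

4. Subtract the substrate signal in the matching vector eluate from that in the mutant eluate. Divide the remainder by the recovered bait signal.

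5. Calculate the log2 ratio of starved to fed recovery for each pair. Report all four values, their mean and its 95% confidence interval, using a t distribution with three degrees of freedom.

6. Report input substrate levels alongside these ratios, so that readers can see whether a change in recovery accompanies a change in abundance.

**Interpretation.** The endpoint is the amount of substrate captured per unit of bait. It does not measure the rate of deubiquitylation, which would need an activity assay, and we will draw no conclusions about other proteins. We will proceed with the mutant as the sole bait and the FLAG vector as background.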